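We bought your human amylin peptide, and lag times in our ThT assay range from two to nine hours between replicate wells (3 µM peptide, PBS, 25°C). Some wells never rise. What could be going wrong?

The likeliest cause is peptide sticking to plastic, which at 3 µM can leave some wells with too little to aggregate. Uneven seeding comes next, then mixing.

1. Limit losses with non-binding plates, low-binding tubes and few transfers.
2. Remove seeds by dissolving the peptide in HFIP in a fume hood, aliquoting and freeze-drying. Redissolve in DMSO just before use.
3. Amylin starts aggregating in PBS, so add it last to one cold master mix (1% DMSO or less), dispense immediately without bubbles and seal.

To tell these apart, compare 3 and 10 µM in both plate types. Improvement with non-binding plastic indicates adsorption, while scattered early rises suggest seeds. If variation persists, isolate monomer by size exclusion, and send us the lot number and raw curves.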